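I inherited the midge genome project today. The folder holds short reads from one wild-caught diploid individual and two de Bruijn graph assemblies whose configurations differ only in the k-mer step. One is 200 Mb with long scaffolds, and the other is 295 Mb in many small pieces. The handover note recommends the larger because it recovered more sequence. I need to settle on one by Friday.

I doubt that longer means fuller. One setting can shatter a heterozygous assembly, adding redundant fragments while dropping real sequence, and a length filter would only disguise that.

I will get expected size, heterozygosity, and coverage from the read k-mers, then map to both drafts, deduplicate, and calculate depth and SNPs per base. Separated alleles each keep their own reads, so low values for both would expose the extra length as expansion. Locally high values would suggest collapse. I will take the contiguous draft if it matches expectations, and otherwise try nearby settings.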